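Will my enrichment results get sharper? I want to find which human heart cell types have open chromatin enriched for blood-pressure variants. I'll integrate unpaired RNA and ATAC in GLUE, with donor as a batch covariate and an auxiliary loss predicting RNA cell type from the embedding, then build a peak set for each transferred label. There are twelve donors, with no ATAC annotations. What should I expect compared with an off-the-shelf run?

Look at where the auxiliary loss gets its information. Two data types share an embedding, but only one is graded on cell identity. Nothing in that grade rewards putting the other in the right place. It may even pull the two apart by emphasizing differences that only the graded data show, which is a plausible explanation that hasn't been tested.

For you, RNA gets graded, and every peak set depends on where the ATAC cells fall. If more pericytes are called smooth muscle and vice versa, their peak sets blend. A real enrichment would be diluted or appear in the neighboring type, and you might follow up the wrong cells.

So expect similar or blurrier results. Attaching an RNA-label classifier generally doesn't improve label transfer, and in GLUE it tends to reduce accuracy even for types that both datasets contain. This depends on the method, since scDML does benefit, and it is an average tendency that gives no exact prediction for your hearts.

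With no ATAC annotations, you can't show that you are an exception, and cleaner RNA clusters won't count as evidence. Run default, unsupervised GLUE with unbinarized counts and the peak–gene prior. Afterward, fit a nearest-neighbor classifier on the RNA coordinates, starting at k = 30, and build the peak sets from its ATAC predictions. Reconsider the extra loss only when you have independently annotated ATAC cells, with separate donors for tuning its weight and testing it.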